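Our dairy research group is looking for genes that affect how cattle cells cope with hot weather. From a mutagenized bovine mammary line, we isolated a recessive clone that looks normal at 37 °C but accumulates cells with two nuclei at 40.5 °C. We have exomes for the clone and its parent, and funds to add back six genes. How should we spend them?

Clones like yours arise either because warmth disables an altered protein or because warmth creates a need for one that is already gone. Shortlisting only fragile-looking essential proteins misses the latter, so retain stops, frameshifts and canonical splice changes, and never penalize a gene for being dispensable at 37 °C.

Collect these with the missense changes and in-frame indels, keeping homozygous or hemizygous calls unique to the clone. After a day at each temperature, stain DNA, tubulin and actin. If cleavage fails, prioritize contractile ring genes and their neighbors in abscission and membrane delivery.

Buy the best functional matches first. Share leftover places between conserved substitutions in essential genes and probable loss-of-function alleles in any gene. Accept a hit when normal cDNA corrects growth and nuclear number but mutant cDNA does not.

Support for the missing-protein route is slim and may not carry over to cattle. Check by blotting your clone at 37 °C and making a parental knockout there, which should fail at 40.5 °C unless you restore the gene.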